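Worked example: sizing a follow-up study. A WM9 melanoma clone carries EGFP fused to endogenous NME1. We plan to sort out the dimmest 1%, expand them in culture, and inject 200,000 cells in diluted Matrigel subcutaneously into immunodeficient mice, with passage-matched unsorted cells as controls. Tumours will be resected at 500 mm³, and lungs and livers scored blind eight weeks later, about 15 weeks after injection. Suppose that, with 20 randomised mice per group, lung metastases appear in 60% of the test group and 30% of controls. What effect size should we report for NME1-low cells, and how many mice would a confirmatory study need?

Report a risk ratio of 2.0 for lung metastasis (95% confidence interval roughly 0.9 to 4.3), an absolute increase of 30 percentage points. A confirmatory study needs about 50 evaluable mice per group for 80% power at a two-sided 5% significance level.

The estimate comes from 12 of 20 mice versus 6 of 20. Fisher's exact test gives a p value of about 0.11, so the doubling is promising but still compatible with no effect.

Could the dim cells have regained NME1 during expansion or the 15 weeks in mice? If they reverted and behaved like unsorted cells, the groups would become more alike. That could help explain a null result, but it would not create an excess of metastases. Any such dilution is also already included in the observed rates, and the confirmatory study will use the same sorting and expansion. It therefore changes neither the estimate for cells sorted as NME1-low nor the number of mice needed.

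For that number, the average incidence is 0.45, and the usual comparison of two proportions gives:

n = [1.96 × √(2 × 0.45 × 0.55) + 0.84 × √(0.60 × 0.40 + 0.30 × 0.70)]² / 0.30² ≈ 42 per group.

A continuity correction, appropriate if the analysis will use Fisher's test, raises this to about 49. The calculation treats 60% versus 30% as the difference worth detecting, and a smaller one of 50% versus 30% would take roughly 100 per group.

Allowing about 10% for failed engraftment and losses around resection, randomise 55 mice per group, or 110 in total, to confirm the doubling.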